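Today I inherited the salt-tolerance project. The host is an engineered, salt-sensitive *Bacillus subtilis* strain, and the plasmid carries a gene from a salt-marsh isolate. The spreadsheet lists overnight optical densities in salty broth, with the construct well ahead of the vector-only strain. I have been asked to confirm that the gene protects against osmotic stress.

Could the vector-only cells simply be sick? Empty pBAD30 promotes prophage lysis in *E. coli* GR536, and an irrelevant insert can ease it. I don't know whether anything similar happens here, and endpoints won't tell me.

I'll add untransformed and inactive-gene cultures, at normal and high salt, and inspect linear plots of six-minute readings for early dips. Supernatant from any dip goes onto a sensitive lawn to check for plaques. If vector-only cells alone struggle, I need another control. I'll believe in protection once the gene gives a salt-specific advantage over sound controls.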